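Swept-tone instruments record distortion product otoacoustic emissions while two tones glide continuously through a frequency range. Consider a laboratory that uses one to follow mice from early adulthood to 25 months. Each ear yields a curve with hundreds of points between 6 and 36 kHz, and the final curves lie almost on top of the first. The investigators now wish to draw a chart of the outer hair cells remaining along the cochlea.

Such a chart requires histology. Finer frequency sampling does not turn an emission into a cell count, because a depleted population, possibly assisted by more basal cells, may still generate a strong response. In aged mice with good hearing, nearly unchanged amplitudes can accompany the loss of about half, or even three quarters, of the outer hair cells at the nominal place. The apex may degenerate first, so the lower and middle portions of the sweep deserve the least trust.

To build the chart, collect the recorded cochleae together with young and middle-aged ones of the same strain. Label whole mounts with phalloidin and an antibody to myosin VI. At measured distances from apex to base, count inner and outer hair cells separately per 100 micrometers, adding fields where loss is uneven. Plot 100 × old density / mean young density for each position, and display amplitude change separately. A low count confirmed by checking position and nearby fields stands, however normal the sweep.

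How far this mismatch extends across strains, sexes and species is poorly established, and each needs its own counts.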